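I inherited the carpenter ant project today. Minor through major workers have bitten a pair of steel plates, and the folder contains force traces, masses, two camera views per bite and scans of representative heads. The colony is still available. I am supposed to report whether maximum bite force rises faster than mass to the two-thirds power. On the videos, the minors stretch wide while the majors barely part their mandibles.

My instinct is to compensate the minors for that stretch. But I don't know that it costs them anything. If the best angle narrows with size, the majors could be the handicapped ones, and a common curve would push my exponent the wrong way.

So I need an optimum for each size class. I'll collect bites at several spacings, aiming for at least eight workers within about 25% of each scanned ant's mass. After correcting for bite direction and leverage, I'll use the scans to model how fibre length, pennation and in-lever change with opening. With muscle stress and curve shape borrowed from a close relative, I can fit each class's angle of optimal fibre length by nonlinear least squares.

Regressing those angles on mass will tell me whether pooling is defensible. Then I'll divide each force by f, the fraction of peak predicted for that size and angle, and refit.

I want less scatter, no angle trend in the residuals, and a pattern that survives dropping sparse classes. Such a shift has little evidence behind it yet, and mine would assume full effort, negligible passive force and constant muscle properties.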